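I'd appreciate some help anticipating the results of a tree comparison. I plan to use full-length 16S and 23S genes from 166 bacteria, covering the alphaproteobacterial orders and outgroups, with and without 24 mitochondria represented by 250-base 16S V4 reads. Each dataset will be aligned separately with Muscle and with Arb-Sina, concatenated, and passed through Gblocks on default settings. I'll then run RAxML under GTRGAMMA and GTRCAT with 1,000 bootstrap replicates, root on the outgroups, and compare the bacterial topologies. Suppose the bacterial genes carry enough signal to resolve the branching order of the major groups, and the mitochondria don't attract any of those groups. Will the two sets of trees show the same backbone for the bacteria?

Let's follow the columns through to RAxML. Without mitochondria, we start with roughly 1,500 positions of 16S and 2,900 of 23S. Trimming removes variable and gapped regions, but if the genes really are complete, we should keep a few thousand columns. We are assuming these resolve the backbone.

Now we add 24 mitochondrial reads. Each covers 250 bases of V4, so its row is padded with gaps across the rest of 16S and all of 23S. RAxML could cope with that, since it treats gaps as missing data and would still use the full bacterial sequences. However, Gblocks sees the matrix first, and its default allows no gaps in a retained column. A single short read is enough to remove everything outside its span, for every taxon.

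We are therefore left with at most 250 columns, and probably fewer once indels and poorly conserved stretches go. That is a loss of roughly 90% or more of the data. A deep branch supported by 30 changes in the full matrix might keep two or three, and we are trying to arrange 166 bacteria. Switching aligner or rate model cannot restore those columns, and bootstrapping will mostly reveal how little remains.

So we should expect different backbones. The trees without mitochondria should be resolved, while those with them will effectively be V4 trees, retaining some close groups but showing weak, unstable deep branching. That could look like a mitochondrial effect even though trimming caused it. To make the comparison fair, we should choose the Gblocks mask from the bacteria alone, add the reads to that fixed alignment, and keep the same columns in both datasets, coding absent sequence as missing. After checking that the matrix lengths match, we would expect the bacterial backbones to agree, although the mitochondrial placements may remain uncertain.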